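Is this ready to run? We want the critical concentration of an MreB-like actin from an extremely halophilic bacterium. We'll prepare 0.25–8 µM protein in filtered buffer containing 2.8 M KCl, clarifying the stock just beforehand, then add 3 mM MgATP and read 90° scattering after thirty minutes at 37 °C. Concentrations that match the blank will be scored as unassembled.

Dust and aggregates are what most people would query, but filtering and clarifying take care of those.

I'd question your scoring rule, which equates a missing response with a missing reaction. When the response depends on something extra, successful reactions get written off. Yeast geneticists see this when cells rebuild a broken nutritional gene correctly yet, for reasons still unclear, don't grow under selection.

Your filaments must both form and scatter appreciably. If they manage only the first, you'll overestimate the critical concentration or report no assembly.

One haloarchaeal actin does pellet with ATP while showing no scattering until a crowder is added. Yours may differ, so pilot it first. Incubate 8 µM protein for three hours with and without 17.6% PEG 8000, including ADP and protein-free controls, and spin a PEG-free sample at 436,000 × g for 30 minutes. If it pellets but scatters only in PEG, use PEG and three-hour endpoints throughout, then check that the breakpoint agrees with a PEG-free pelleting series.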